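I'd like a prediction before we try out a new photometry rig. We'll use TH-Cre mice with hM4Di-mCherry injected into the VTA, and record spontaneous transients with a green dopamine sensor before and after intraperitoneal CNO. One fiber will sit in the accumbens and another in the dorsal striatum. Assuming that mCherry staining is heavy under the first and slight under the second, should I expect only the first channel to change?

You are forecasting an effect at the far end of a cell from how much receptor is visible there, although the drug also acts where the impulses start. When a neuron fires less, its terminals can release less whether or not they contain that receptor.

Your dorsal fiber may therefore sit among unseen axons of inhibited neurons. If you expect a flat trace, you could mistake a real decline for bleaching or crosstalk in the new rig.

I'd expect fewer accumbens transients, and leave the dorsal result open. The fusion can stain mainly ventral striatum when unfused mCherry, similarly expressed in the midbrain, shows a broader field. This probably reflects how each protein is distributed along axons, and antibody enhancement doesn't cure it. Slight staining tells you about local receptor, and gives no estimate of how much dorsal input CNO can suppress.

Co-express a cell-filling reporter distinguishable from both mCherry and your sensor. Check that it marks the same midbrain population, note any nigral cells, and look for its axons beneath the dorsal fiber. Finding them would make a decline plausible without proving one. Let CNO and vehicle sessions at that site decide, and don't use the dorsal channel as the rig's negative control.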